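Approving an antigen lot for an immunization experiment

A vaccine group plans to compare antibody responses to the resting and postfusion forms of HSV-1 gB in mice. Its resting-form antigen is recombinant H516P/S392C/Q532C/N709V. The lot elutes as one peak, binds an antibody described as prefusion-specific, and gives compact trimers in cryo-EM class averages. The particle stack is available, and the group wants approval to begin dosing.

Compact gB particles can belong to either of two states, closed or primed, and an antibody may bind both. The central helices are straight when closed, kinked when primed, and straight again after fusion. A proline intended to block the last state therefore probably destabilizes the first as well. This H516P combination adopts the primed state, so the mice would receive a different conformation from the one intended.

1. Reexamine the stack by 3D subclassification. A cracked apex, splayed helices bending near residue 511, and poorly ordered density around the tethering helix identify primed trimers. Relabel the lot accordingly.

2. Prepare an unmutated reference. Place residues 31–904 after a signal peptide and N-terminal affinity tag, express in human suspension cells, and use DDM/CHS at pH 8 for extraction. Expect approximately four-fifths to remain closed.

3. Preserve the membrane-proximal region and the tethering helix around residues 90–105. The former secures the fusion loops, and disrupting the latter's contacts sends gB to the postfusion form.

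4. Replace the resting-form antigen with S392C/A527C on that wild-type background, with no proline. This is the decisive change. The disulfide ties domain II to the central helix at positions that are adjacent when closed, making the population uniform. Do not carry over Q532C, which sits farther down the helix, where the loop travels during opening.

5. Image the replacement, count all three states, and compare it with wild type, including a virion-derived map if available. Require tightly bundled, straight helices and a sealed apex. Expect local distortion around residue 392, and use wild type to assess antibodies against that loop.

6. Check for aggregates separately, since clumped postfusion trimers may go uncounted.

Support for these expectations is limited to detergent-solubilized protein, so verify each lot. Neither closed nor primed gB is established as the better immunogen, and the original lot could serve as a correctly labeled third arm.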